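Cell biologists tend to assume that heat-inactivated serum still supplies everything that matters. Yet this routine warming reduces the amount of the signalling protein Wnt3a bound to its serum carrier, probably by damaging the carrier, while large Wnt assemblies persist. A conventional temperature treatment can thus change a mixture's proportions without obviously spoiling it.

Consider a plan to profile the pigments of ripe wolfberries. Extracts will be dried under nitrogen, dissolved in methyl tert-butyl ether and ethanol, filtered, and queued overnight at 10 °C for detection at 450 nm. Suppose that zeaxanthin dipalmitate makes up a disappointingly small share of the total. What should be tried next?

Here too a mixture sits at a temperature chosen by custom, and its most tolerant members will be overrepresented afterwards. The night's chilling replaces the serum treatment, the diester replaces the carrier complex, and free pigments are the survivors. The fruit would look poorer in ester than it is.

The analogy cannot tell us which temperature is safe. For this very apolar ester, signal falls by about a tenth each hour at 10 °C, despite the ether, but holds at 20 °C. The cause is probably crystallization, so there may be nothing damaged to replace.

Bring a vial to room temperature, mix it and reinject, looking for the peak to recover. Repeat the batch with freshly dissolved extracts in a 20 °C tray, using 0.1–0.2% butylated hydroxytoluene during extraction to restrain oxidation.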